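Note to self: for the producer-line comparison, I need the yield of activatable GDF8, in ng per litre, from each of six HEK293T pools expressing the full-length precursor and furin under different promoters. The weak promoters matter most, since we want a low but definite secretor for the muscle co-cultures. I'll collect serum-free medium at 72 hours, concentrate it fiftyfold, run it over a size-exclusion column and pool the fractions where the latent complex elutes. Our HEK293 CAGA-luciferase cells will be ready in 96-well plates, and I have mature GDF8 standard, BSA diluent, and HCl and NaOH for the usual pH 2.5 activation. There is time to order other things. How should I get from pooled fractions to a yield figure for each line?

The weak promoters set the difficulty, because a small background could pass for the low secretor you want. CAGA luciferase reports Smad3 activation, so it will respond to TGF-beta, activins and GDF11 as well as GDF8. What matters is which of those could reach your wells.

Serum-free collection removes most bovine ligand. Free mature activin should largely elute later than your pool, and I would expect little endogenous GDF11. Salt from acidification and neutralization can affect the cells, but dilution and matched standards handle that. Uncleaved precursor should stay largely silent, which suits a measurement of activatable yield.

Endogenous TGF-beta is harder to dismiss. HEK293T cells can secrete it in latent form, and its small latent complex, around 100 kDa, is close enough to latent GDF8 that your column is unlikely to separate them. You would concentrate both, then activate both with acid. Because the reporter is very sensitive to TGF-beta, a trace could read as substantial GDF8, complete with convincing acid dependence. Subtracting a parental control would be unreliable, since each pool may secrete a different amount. A correction within each sample avoids that problem, but which ligand should I block? TGF-beta is only a candidate. Another host protein, or some effect of the acid treatment, could also contribute, and neither the source nor the size of the background can be deduced here. Blocking GDF8 itself measures the wanted activity without my having to identify the rest.

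I would order GASP1, which inhibits GDF8 and GDF11 selectively. Activate the fractions from all six lines at pH 2.5, neutralize, and assay serial dilutions with and without 100 nM GASP1. Convert both readings to concentrations on a salt-matched GDF8 curve before subtracting, because the response is nonlinear. Multiply the difference by all dilution factors and the pooled volume, then divide by the litres of starting medium. Report this as recovered, GASP1-sensitive GDF8 equivalents.

For checks, confirm that GASP1 silences a comparable dose of mature standard, and that different dilutions give similar yields. A weak line counts as a definite secretor only when its blocked activity clearly exceeds replicate scatter. I am confident in the approach, though the lowest figures will be imprecise if background dominates.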